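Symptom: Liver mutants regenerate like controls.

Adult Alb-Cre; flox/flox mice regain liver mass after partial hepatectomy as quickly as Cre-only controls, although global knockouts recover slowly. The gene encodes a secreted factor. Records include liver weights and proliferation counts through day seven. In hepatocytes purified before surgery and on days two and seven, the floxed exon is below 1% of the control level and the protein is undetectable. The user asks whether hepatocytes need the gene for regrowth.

Diagnosis: This is most likely a true negative. A normal conditional mutant misleads when Cre leaves working copies behind, particularly if the surviving product is secreted. An early, familiar driver can then hide a defect that a later one reveals. Without a measurement of loss, you would report only the genotype's result and try another driver.

Here the exon was measured in hepatocytes before and during regrowth. With a deleted allele fraction p above 0.99, the null fraction is at least 2p − 1, or over 98%, and the absence of protein agrees. Escaping cells have not repopulated the liver either.

Action: Proceed with the ordinary comparison. Report the differences from controls with confidence intervals, and state that hepatocyte expression is dispensable for mass recovery and proliferation through day seven. A second driver would add little. Another cell type or a paralog may compensate, which combined deletions can test.

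Note: Reports of drivers missing phenotypes are mixed, so repeat the exon assay whenever you change the driver or allele.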